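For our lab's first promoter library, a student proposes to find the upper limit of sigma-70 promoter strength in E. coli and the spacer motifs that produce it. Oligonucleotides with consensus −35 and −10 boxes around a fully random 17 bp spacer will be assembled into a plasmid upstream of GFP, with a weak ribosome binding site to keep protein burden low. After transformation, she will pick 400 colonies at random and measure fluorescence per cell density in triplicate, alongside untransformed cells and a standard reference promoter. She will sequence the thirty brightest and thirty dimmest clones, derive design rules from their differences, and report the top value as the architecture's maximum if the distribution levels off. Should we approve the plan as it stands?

The proposed maximum depends on a plateau reflecting the promoter itself, so the question is what else could flatten the distribution.

Detector saturation could, but weak translation makes it unlikely and dilution would readily reveal it. Autofluorescence affects the dim end and is covered by untransformed cells. Sampling matters more, since 400 clones from about seventeen billion spacers will miss rare winners, although they could still reveal common motifs.

Transformation and colony growth, however, also select. Every measured promoter must first allow its plasmid to replicate and its host to form a colony. The weak ribosome binding site reduces the cost of making GFP but leaves transcription initiation untouched. It has been found experimentally in E. coli plasmids, though on limited evidence, that very strong transcription can run into the replication region, disturb copy number and destabilise the construct. With consensus boxes, optimal spacing and no stated repression, this library starts where that risk is greatest.

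The strongest members could therefore yield no colonies, persist at reduced copy number, or survive as damaged derivatives. Random picking cannot recover missing clones, triplicates repeat the same bias, and a tolerated reference promoter cannot expose it. The distribution would level off at what the plasmid and host tolerate, looking just like the hoped-for result. Some of the dimmest clones could even carry excellent spacers beside an inactivating mutation, turning the design rules backward. Sequencing sixty survivors might reveal such damage, but would not show what had disappeared.

This loss is not certain, but it is plausible enough to undermine both aims, and the plan should not be approved as it stands. The library should be built in a single-copy vector with strong terminators flanking the reporter. The promoter pool should also be deep sequenced in the assembled DNA and again after colony growth, comparing spacer composition and the frequency of damaged boxes, since individual spacers will rarely recur. Depletion of motifs associated with brightness, or enrichment of broken promoters, would indicate a ceiling imposed by survival. Even without either sign, the top value should be reported as the strongest recovered in this system.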